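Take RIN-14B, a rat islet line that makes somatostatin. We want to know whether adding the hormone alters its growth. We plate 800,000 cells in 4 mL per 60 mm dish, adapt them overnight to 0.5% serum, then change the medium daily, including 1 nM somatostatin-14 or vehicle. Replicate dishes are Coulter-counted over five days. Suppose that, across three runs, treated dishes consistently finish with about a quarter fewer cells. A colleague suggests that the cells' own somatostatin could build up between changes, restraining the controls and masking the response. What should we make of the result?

We should conclude that adding 1 nM somatostatin restrains growth, leaving about 25% fewer cells after five days. The cells' own hormone may well accumulate between changes, but for it to hide the response, it would have to be exerting nearly the full effect already. We see a consistent difference in three runs, so there is evidently room for more. Both sets of dishes also start with the same cells and get the same daily medium changes. Any restraint on the controls would narrow the gap, making our figure, if anything, an underestimate of the effect against a hormone-free background. We asked what adding somatostatin does, and the comparison answers that.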